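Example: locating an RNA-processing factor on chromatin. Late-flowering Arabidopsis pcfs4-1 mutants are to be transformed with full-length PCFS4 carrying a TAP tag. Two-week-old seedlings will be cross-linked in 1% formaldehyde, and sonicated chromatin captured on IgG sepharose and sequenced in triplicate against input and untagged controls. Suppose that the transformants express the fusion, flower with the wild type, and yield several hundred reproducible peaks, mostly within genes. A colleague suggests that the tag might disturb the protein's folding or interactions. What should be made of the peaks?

Consider what the tagged protein has to do in one of your seedlings. It is translated, folds, enters the nucleus and joins the machinery that processes the 3′ ends of nascent transcripts. In the mutant background, there is no normal PCFS4 to cover for it. If the tag seriously spoiled its folding or its contacts with partners, the plants would still flower late. They flower with the wild type, so the fusion is doing its job. For your colleague's concern to overturn the map, the tag would have to send the protein to hundreds of wrong sites while preserving that function. A subtle change at some loci is possible, but wholesale misplacement is unlikely.

Next, follow it through the harvest. Until the seedlings are picked, it is cycling on and off transcribed genes. Formaldehyde then enters over several minutes, trapping it against nearby polymerase, other proteins and DNA. The cells may briefly sense handling and submersion, and a few stress genes could respond, but with ordinary prompt fixation there is little time to redirect the protein across the genome before transcription stops. Once cross-linked, it stays with its chromatin through sonication and capture, so what you recover should largely reflect where it was in the living plant.

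Finally, its neighbours on busy genes can stick to beads without any help from the tag. That background would have to be much greater in the transformants to explain your peaks, and the untagged seedlings contain the same sticky chromatin, while the input accounts for uneven shearing and recovery.

I would accept the peaks as sites where functional PCFS4 associates with chromatin in two-week-old seedlings. Their mostly genic location fits a factor acting during transcription, probably held there through polymerase or RNA. The flowering rescue answers the tag objection well enough to proceed with these genes as candidate targets.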